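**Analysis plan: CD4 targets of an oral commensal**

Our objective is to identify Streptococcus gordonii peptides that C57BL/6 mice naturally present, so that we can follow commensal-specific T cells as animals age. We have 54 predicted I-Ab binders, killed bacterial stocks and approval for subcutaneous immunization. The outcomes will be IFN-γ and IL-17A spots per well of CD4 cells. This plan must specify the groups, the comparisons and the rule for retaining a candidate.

**Rationale.** We will not exclude candidates by injecting whole bacteria and recalling with peptides. For Porphyromonas gingivalis in mice, that approach can miss a naturally presented epitope, a finding limited to one observation in which priming was not controlled. Its reach to streptococci is unsettled, so any such negative will count as unresolved. We will prime with peptides, which expands rare specific cells without relying on a bacterial injection.

**Groups.** Six groups will each receive nine peptides subcutaneously (100 µg each) with 25 µg LPS in incomplete Freund's adjuvant. A seventh will receive the adjuvant mixture alone.

**Assay.** CD4 cells will be purified from draining nodes and spleen on day 12. Wells will hold 5 × 10^5 CD4 cells and 3 × 10^5 irradiated naive splenocytes (2000 rads) in 200 µl. The separate stimuli will be three-peptide subpools (25 µg/ml per peptide), killed S. gordonii (1 × 10^8 CFU equivalents), no antigen, and ConA (2.5 µg/ml). Both ELISpots will be developed after 46 hours.

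**Comparisons.** ConA will establish that cells can respond. For each mouse, we will subtract no-antigen counts, then compare peptide-primed with adjuvant-only animals for each stimulus. Peptide recall will measure successful expansion. Bacterial recall will provide the evidence of natural processing, because bacterial proteins generally need uptake and proteolysis whereas synthetic peptides can load directly. A response to peptide alone will therefore not qualify.

**Resolution.** Where a group passes both comparisons, each positive subpool will be used to immunize new mice. Their cells will be tested against its individual peptides and killed bacteria.

**Decision.** Peptides passing both recalls in that round will proceed to tetramer production. Because recall does not ensure that a tetramer works, each will undergo enrichment at 25 nM in colonized and sham mice. Those detecting an expanded population in colonized mice will enter the aging study.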